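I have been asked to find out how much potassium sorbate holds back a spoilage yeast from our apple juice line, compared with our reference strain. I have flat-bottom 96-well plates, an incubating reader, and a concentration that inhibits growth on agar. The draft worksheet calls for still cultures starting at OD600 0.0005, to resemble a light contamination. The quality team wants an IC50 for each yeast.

The inoculum needs thought first. A thousand or so cells per well would mean only about 3% counting error, but that says nothing about their positions. Settled yeast bud in place, and so few would grow into isolated microcolonies. My reader sees just part of each floor, so replicates could disagree despite perfect pipetting. Light slipping between colonies should also lower the readings, by an amount that is not well established. I need an unbroken lawn.

I will begin near a final OD600 of 0.01, based on a spectrophotometer reading of log-phase cells. That figure has a narrow basis and may not transfer to this isolate, so I will pilot several densities in at least four wells each. I will keep the lowest that gives both matching curves and uniform coverage.

Each well gets 200 µL, because smaller volumes encourage mounding. I will prepare ten twofold sorbate dilutions, with the highest final concentration twice the agar value, plus untreated controls, all at the same pH. Then I will add 100 µL of double-strength cells to 100 µL of double-strength sorbate and pipette gently three to six times. Shaking stays off because it can clump cells, and I will read every 20 minutes.

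After a day I will examine the floors, including treated wells that grew. Separate colonies mean I need more cells, mounds mean more volume or fewer reads, and bare centers mean gentler, fuller mixing.

I will take every OD at the time the untreated reference leaves exponential growth, probably 16–20 hours, and divide by that yeast's own untreated value. I will fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as slope. Fitting rates would lose the strongly inhibited wells.

A shaken flask will show whether aeration matters, and my report will say that one day can miss slight resistance.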